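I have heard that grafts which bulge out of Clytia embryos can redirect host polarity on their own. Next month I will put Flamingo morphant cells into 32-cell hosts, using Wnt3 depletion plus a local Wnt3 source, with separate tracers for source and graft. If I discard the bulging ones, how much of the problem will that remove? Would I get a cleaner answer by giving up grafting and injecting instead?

Shape screening is the first fix to try, and there is good reason to expect it to help: in your system, well-integrated control grafts leave polarity normal. Budget to discard very roughly a third of grafts. That is the cost in embryos, and I would not turn it into a promised percentage of error removed. Controls lacking only the Flamingo morpholino will show whether any reorientation remains in your hands.

Judge shape first, using cortical actin z-stacks of uncompressed embryos and comparing side views with ungrafted epithelium. Report protrusions, rosettes and elongated border cells for both treatments.

Around rosettes, polarity points towards the graft without a break at the border. Flamingo loss breaks that continuity and reverses aboral neighbours while leaving oral and lateral ones alone. It causes no reversal near the Wnt source, so negatives there tell you nothing.

Injecting morpholino and tracer into one blastomere at the 16-cell stage is workable, but has not been shown to be cleaner. Reserve it for the event that flush controls reorient the host. Go ahead with grafting, and interpret flush grafts far from the source.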